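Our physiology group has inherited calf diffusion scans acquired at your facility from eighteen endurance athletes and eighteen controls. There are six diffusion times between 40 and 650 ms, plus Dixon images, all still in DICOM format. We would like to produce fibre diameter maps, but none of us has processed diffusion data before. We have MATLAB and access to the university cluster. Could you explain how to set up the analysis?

I'd fit a tensor at each diffusion time, then apply the random permeable barrier model.

Convert with dcm2niix, denoise with MRtrix3's dwidenoise, and register all series and the Dixon images together. Confirm the diffusion times and full b-matrices with the scanning physicist, because DICOM values can omit substantial stimulated echo weighting. Then run dwi2tensor and tensor2metric for axial and radial diffusivity.

In MATLAB, fit muscle-averaged radial diffusivity against time with lsqcurvefit, excluding fat and vessels and leaving D0, tau and zeta free. Calculate diameter as 2*sqrt(D0*tau)/zeta. Start with one subject and expect roughly 40 to 80 µm, though even random parameters give plausible sizes.

For maps, fix D0 to each subject's mean axial diffusivity above 50 ms times your cohort's fitted D0/axial ratio, probably near 0.9. Unscaled axial diffusivity tends to underestimate diameter. Bound tau around the regional estimates, roughly 350 to 750 ms, and use dictionary fitting (github.com/NYU-DiffusionMRI/RPBM) for stability.

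Then batch the maps on the cluster, comparing groups by muscle medians because single voxels are noisy. Check that differences survive shifting D0 by ±10%.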